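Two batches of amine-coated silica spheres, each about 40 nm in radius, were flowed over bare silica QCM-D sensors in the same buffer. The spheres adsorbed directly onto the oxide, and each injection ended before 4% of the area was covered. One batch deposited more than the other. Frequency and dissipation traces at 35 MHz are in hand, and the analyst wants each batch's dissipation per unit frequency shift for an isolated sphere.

Spheres held above a sensor by linkers interact hydrodynamically even when very sparse, so their acoustic ratio has no reachable zero-coverage limit. These spheres sit on the oxide itself, and the ordinary derivation holds.

At small coverage θ, frequency contributions add, giving |Δf| ≈ kθ. Dissipation has a single-particle term and a neighbor correction, giving ΔD ≈ pθ − qθ². Division yields

ΔD/|Δf| ≈ p/k − (q/k²)|Δf|.

Zero both signals before injection, plot ΔD/|Δf| against |Δf|, and fit a line through the points clear of noise. Each batch's intercept, p/k, is its isolated-sphere value.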